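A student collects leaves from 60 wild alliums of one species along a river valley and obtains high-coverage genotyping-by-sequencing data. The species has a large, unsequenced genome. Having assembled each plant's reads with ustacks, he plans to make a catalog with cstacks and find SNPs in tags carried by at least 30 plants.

**What could his plan miss?** Most shared tags could vanish unannounced in cstacks, especially well-covered ones. Losses vary, so he should compare it with the alternative below.

**How else can he merge the loci?** He can pool plant-labelled consensuses and run ustacks on them with `-m 1`, since each is a complete locus, then keep clusters spanning at least 30 plants.

**What must happen before read alignment?** He must reduce tags sharing at least 98% identity to one representative, because separately listed alleles divide the reads and mask SNPs.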